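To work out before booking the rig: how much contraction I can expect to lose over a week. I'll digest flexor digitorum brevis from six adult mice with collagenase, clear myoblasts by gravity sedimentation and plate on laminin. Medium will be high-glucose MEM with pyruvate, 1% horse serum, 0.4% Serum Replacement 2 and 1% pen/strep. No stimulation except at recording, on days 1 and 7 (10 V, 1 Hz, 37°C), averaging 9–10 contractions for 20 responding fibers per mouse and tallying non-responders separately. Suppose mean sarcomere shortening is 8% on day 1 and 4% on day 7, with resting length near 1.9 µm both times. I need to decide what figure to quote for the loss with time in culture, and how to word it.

We can start with the arithmetic. From 1.9 µm, 8% shortening is about 0.15 µm per sarcomere and 4% is about 0.076 µm. Resting length is unchanged, so we are comparing twitches from the same starting point.

Now let's ask what the medium does besides keeping fibers alive. Serum can encourage dedifferentiation and feed any myoblasts left after sedimentation. To explain a halving, it would have to drive substantial remodelling, which we would expect with 10 to 20% serum much more than with 1% horse serum and a little defined supplement. Glucose and pyruvate supply fuel, while streptomycin can block mechanosensitive channels but is present on both days. We can't exclude some cumulative contribution from the medium, but a week of denervation, unloading and inactivity is the likelier driver, and naming the conditions covers both.

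Next we have the handling and the surface. Collagenase and trituration can leave fibers injured on day 1, which would make us understate the loss, while firmer attachment to laminin by day 7 could restrain shortening and make us overstate it. A twitch of 8% suggests a healthy start, and attachment along one face is unlikely to halve the movement of an otherwise unchanged fiber. It is still a reason to say shortening rather than force.

Finally, we only measure fibers that respond, so those that fall silent drop out of the mean. Our separate tally handles that, provided we report it alongside.

We can quote a loss of about 50%, worded as follows: "Among fibers responding to stimulation, mean twitch sarcomere shortening fell from 8% on day 1 to 4% on day 7 of unstimulated, low-serum culture on laminin, a relative decline of about 50% (four percentage points), with resting sarcomere length unchanged at about 1.9 µm." We then add the interval across the six mice and the responding fraction on each day.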